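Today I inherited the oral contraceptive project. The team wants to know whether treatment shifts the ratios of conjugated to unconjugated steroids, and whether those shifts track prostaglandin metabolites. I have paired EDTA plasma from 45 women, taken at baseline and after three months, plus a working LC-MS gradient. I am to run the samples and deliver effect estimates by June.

A rushed estimate could present a change in extraction loss as a change in metabolism. Estrogen-containing pills raise steroid-binding proteins, and precipitation can pull bound steroid into the pellet. Losses might therefore differ between visits and between the halves of each ratio. I still have to remove protein to protect the column, and phosphoric acid, my first instinct, can depress recovery.

I will digest first. Once 500 µL of plasma has mixed with internal standards, it gets proteinase K to 0.4 mg/mL and CaCl2 to 5 mM, then 15 minutes of hard shaking at 37 °C. Only then do I add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. After shaking and spinning cold, I will dilute 750 µL of supernatant with 450 µL of water, giving about 25% methanol for HLB.

The evidence is slim, and release from carriers is only the likely explanation. Before committing samples, I will compare native peak areas with and without enzyme in pools from both visits, because spikes may bind differently.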